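Can a brain region lose a receptor from many neurons and still look intact? In conditional knockout mice it can. RNA staining stays nearly normal, probably because expressing cells mask their neighbours, and behaviour holds up, possibly because those cells suffice. Only recordings from individual neurons reveal the extent of the loss.

The general difficulty is that a signal near its maximum is no longer proportional to what produces it.

Exercise

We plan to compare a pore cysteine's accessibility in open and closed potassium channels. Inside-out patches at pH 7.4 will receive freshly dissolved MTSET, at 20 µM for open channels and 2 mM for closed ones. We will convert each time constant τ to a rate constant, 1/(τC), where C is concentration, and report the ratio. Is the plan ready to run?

Solution

The calculation assumes proportionality at a very strong input, just where responses tend to flatten. Reagent concentration corresponds to the number of expressing neurons, and reaction speed to the stain. If much less MTSET would modify closed channels almost as quickly, dividing by 2 mM understates their rate constant and inflates the open-to-closed ratio. Unlike the mouse problem, this one calls for dilution, since recording channels individually would leave the ceiling in place.

The plan needs a concentration series first. At one TRPV1 site, millimolar MTSEA is so near saturation that a tenfold fall in active reagent only halves the rate. A slow conformational step apparently sets the limit, which higher pH need not lift. To check this channel, add closed-state measurements at 0.5 and 0.1 mM, at every pH you intend to use, and fit τ against 1/C without forcing the line through zero. Dilute until the rates in both states follow concentration, and report the ratio only if it then holds steady.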